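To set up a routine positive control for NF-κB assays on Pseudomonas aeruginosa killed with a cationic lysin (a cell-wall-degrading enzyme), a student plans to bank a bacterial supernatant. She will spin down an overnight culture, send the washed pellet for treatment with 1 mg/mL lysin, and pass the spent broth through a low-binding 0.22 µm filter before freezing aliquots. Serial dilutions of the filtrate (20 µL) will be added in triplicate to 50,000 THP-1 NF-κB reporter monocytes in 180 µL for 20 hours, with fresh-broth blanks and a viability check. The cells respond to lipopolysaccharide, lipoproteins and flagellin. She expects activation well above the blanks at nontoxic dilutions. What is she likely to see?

For this to work, I need the filtrate to contain agonists, those agonists to reach the cells, and some dilution to stimulate without killing.

The lysin catches my eye first, since a cationic protein at 1 mg/mL could bind lipopolysaccharide and mask its activity. But when I follow the fractions, only the washed pellet meets the lysin. The spent broth has already been separated, so that concern cannot apply to it.

Do I need lysis to get agonists into the broth? No, growing Pseudomonas sheds lipopolysaccharide, outer membrane vesicles carrying lipoproteins, and flagellin, and the reporter responds to all three classes. Pelleting bacteria leaves much of this material in suspension. Free molecules and most vesicles should pass a 0.22 µm filter, particularly a low-binding one.

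Next I check the amount. Around a billion bacteria per mL represent something like 10 µg/mL of lipopolysaccharide. If only 1% is shed, the tenfold dilution into the well still gives about 10 ng/mL from neat filtrate. Pseudomonas lipid A can be a weak stimulus for human TLR4, and secreted proteases can degrade flagellin, but neither removes the lipoprotein route through TLR2. These agonists also generally tolerate freezing in aliquots.

The weakest point seems to be what else the organism secretes. Pyocyanin, exotoxin A and quorum-sensing molecules could injure the cells or dampen the response over 20 hours. However, small molecules present at tens of micromolar fall below micromolar levels at a hundredfold final dilution, while these receptors can respond to very small amounts of ligand. Her dilution series and viability check are already suited to finding that window and exposing any remaining toxicity. The fresh-broth blanks account for stimulation by the medium itself.

Finally, I ask whether the control must resemble lysin-killed bacteria. Its job is only to show that the reporter responds on a given day, so it need not.

I expect NF-κB activation well above the blanks at nontoxic dilutions, fading with further dilution and possibly dipping at the most concentrated end. She should bank the filtrate and run the assay as planned.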